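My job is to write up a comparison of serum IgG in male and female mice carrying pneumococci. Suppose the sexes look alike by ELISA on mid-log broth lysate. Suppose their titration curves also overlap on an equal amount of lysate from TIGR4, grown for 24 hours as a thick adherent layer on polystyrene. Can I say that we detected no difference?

Sera from colonized mice generally bind broth lysate weakly and bind biofilm lysate from a strong former better. With only the broth result, I would therefore go back to the stored sera and test them on biofilm lysate before accepting a null.

Here, though, the adherent TIGR4 layer is a biofilm from a strong former, and the same sera look alike across its titration. The retest I would ask for is already covered. I will show both readouts and write that no difference between males and females was detected.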